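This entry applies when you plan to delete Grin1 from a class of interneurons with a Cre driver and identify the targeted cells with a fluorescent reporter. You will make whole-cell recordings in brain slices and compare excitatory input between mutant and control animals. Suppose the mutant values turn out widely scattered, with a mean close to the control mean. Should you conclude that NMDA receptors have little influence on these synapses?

First establish which labeled cells have lost NMDA current. In Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice at days 6–11 and 16–21, about half of labeled CA1 neurogliaform cells escape, keeping NMDA/AMPA ratios above 1 at stratum lacunosum-moleculare inputs. Only about a quarter lose the current completely. Pooling such cells can bury an effect. Rates in adults and other preparations are not established.

1. Calibrate your driver at your working age. Record about 15 labeled mutant cells from several animals, plus controls matched for age and lineage.
2. With inhibition blocked, measure peak AMPA current at −70 mV. Add 5 μM DNQX and measure peak NMDA current at +50 mV without changing the stimulus. Divide NMDA by AMPA.
3. Find the lower limit of the control ratios and count the mutant cells above it. Use 1 for the Htr3A preparation above, and derive your own limit elsewhere.
4. If many mutant cells overlap controls, measure the ratio in every experimental cell and analyze the two sides of the limit separately. This step matters most. The Htr3A cross needs about twice the usual recordings.
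5. Compare absolute NMDA currents under comparable stimulation, because enlarged AMPA currents also reduce the ratio.
6. Compare escapers with reporter-negative cells of the same type in mutant slices and with wild-type cells. If all three agree and only the low group differs, that supports a cell-autonomous effect. If they disagree, consider partial loss, network effects or lineage differences.

Is this sure to separate affected cells from normal ones? No. A cell above the limit can have partial loss, and sorting is only working if controls give a clear limit and cells below it have small or absent NMDA currents.

Pool if nearly all labeled cells lack NMDA current, as Nkx2.1-Cre neurogliaform cells do at days 16–21. Otherwise, sort them before accepting a negative result.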